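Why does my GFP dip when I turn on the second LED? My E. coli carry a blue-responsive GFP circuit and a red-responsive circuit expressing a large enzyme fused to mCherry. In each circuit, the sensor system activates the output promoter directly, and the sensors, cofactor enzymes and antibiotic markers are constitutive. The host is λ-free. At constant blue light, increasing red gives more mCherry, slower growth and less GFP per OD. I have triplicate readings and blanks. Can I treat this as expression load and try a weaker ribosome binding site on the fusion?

Blaming a hidden repressor here would send you off rebuilding circuits to remove something they do not contain. Expression load is the sensible reading, and your proposed fix is reasonable.

The repressor concern arises when a circuit uses a λ cI inverter. Such a circuit makes the most cI while its output is off, and this can depress a neighbor that has no designed cI target. The neighbor then gets brighter when the inverter's output is induced. In that situation, you would map cI levels across the light conditions and compare with an inverter-free construct.

Both of your sensors activate their outputs directly, and your host supplies no λ repressor. There is no cI pool to rise and fall. Your GFP also drops as the fusion accumulates and growth slows, which fits ordinary competition for resources. Proceed as follows.

1. Subtract the medium blank from OD, correct fluorescence for medium and cell background, and calculate GFP per OD. Compare cultures at a similar growth stage.
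2. At your fixed blue setting, divide GFP per OD with red light by GFP per OD without it. One minus this ratio is the fractional loss. Calculate it for each biological replicate and report the spread.
3. Plot that loss and the growth rate against mCherry per OD across your red series. With burden, more fusion protein should generally mean a larger loss and slower growth.
4. Put a GFP-only strain under the same lamps as a routine check for heating or other direct effects of illumination.
5. Weaken the fusion's ribosome binding site and repeat the series. GFP and growth should recover as fusion production falls.

Choose the strongest expression that leaves an acceptable GFP loss. If even a little fusion protein slows growth badly, check whether the enzyme's activity is harming the cells. You have no need for an inverter-removal control.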